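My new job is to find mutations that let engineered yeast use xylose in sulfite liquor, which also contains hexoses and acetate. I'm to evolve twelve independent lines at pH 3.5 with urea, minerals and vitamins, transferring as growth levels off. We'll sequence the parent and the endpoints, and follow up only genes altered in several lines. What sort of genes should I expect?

Chance hitchhiking mutations are the obvious concern, but requiring repeated hits across independent lines largely deals with those.

What replication can't expose is a stripped-down medium common to every line. When an accessory ingredient is lacking, one activity can fade while the cells otherwise seem fine. I remember that mouse B cells taken briefly out of serum switch normally to one antibody class but poorly to IgE, because they miss the serum's steroid hormones.

I can't name a missing ingredient for my yeast, but the vulnerable activity is xylose use, which comes after the hexoses and acetate. Mineral-fed cultures can level off before getting there. Selection would then probably favour survival and short lag, and I'd collect convincing, recurrent tolerance genes and mislabel them as xylose genes.

To get the mutations I'm after, I need lines that actually grow through the xylose phase. Yeast extract supports much denser cultures, and some of their descendants consume xylose even when back on urea and minerals. I'll give eight lines 10 g/L extract and leave four as proposed. All will restart at OD600 0.1 or less, with xylose measured at transfer. Before sequencing anything, I'll screen isolates from every line in concentrated urea-mineral liquor to establish which ones really consume it.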